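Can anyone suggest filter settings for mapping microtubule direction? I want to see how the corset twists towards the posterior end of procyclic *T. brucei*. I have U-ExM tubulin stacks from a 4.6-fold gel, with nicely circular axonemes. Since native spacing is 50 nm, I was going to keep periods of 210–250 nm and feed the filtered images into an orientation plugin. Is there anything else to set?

Change that filter first, or you may map the orientation of noise. Expanded corset microtubules usually sit around 300 nm apart, apparently sixfold, even when the gel and round axonemes indicate under fivefold. One structure cannot calibrate another.

Take Fourier transforms of roughly ten level areas and inspect about 180–460 nm, at right angles to the microtubules. Keeping only the strongest band should recover your stripes, while deleting it should mostly erase them. Build your filter around that band's measured mean and spread, perhaps 240–380 nm, and then calculate directions.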